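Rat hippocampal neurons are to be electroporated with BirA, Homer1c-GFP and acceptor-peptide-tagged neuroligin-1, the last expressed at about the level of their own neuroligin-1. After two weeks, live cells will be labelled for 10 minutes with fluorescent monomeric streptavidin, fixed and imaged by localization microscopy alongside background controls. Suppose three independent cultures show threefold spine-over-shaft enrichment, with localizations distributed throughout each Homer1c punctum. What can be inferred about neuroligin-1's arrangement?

Your localizations mark biotinylated, tagged neuroligin-1 that was on the surface during labelling. Monomeric streptavidin is small enough to enter the cleft and cannot crosslink its target, so neither exclusion nor probe-induced clustering should shape the pattern much. Your background controls address nonspecific binding, and ten minutes allows only limited internalisation.

One concern is that adding tagged protein to the endogenous pool could fill the synaptic anchoring sites and leave the surplus wandering. However, you have only about doubled the total, and PSD-95 and related scaffolds offer roughly hundreds of sites per synapse, probably well above the number of neuroligin molecules, even allowing for competing partners. Tagged and native molecules should also compete for those sites on similar terms. To conceal a compact arrangement, most of the label would have to be unanchored, and that should push spine and shaft densities towards each other. Threefold enrichment argues against this. A modest rise in the extrasynaptic pool is possible, but is unlikely to create the pattern.

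The other question is whether imaging could smear a tight cluster across the punctum. Localization precision is typically a few tens of nanometres, against a postsynaptic density a few hundred nanometres wide, so a single small cluster or a ring seen face on should be recognisable. Repeated blinking tends to create apparent clusters, and would not produce broad coverage. Homer1c-GFP gives only a diffraction-limited outline, so I wouldn't use it to define precise edges.

You can reasonably infer that surface neuroligin-1, at near-native expression, is enriched in spines and spread broadly across the excitatory postsynaptic region, without being confined to one compact domain or to the rim. That still allows finer local variations in density, and the fixed images do not tell you how mobile the molecules are.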